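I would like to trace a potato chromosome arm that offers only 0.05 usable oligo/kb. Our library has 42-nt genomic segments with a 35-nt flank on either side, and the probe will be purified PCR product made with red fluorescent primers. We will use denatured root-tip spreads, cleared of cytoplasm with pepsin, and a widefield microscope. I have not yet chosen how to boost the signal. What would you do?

Cytoplasm blocking access is the familiar worry with plant spreads, but your pepsin step is there to remove it. The choice turns instead on your probe having two complementary halves, each able to find the target. Once such halves separate, each displays its own tags, so there are twice as many kinds of docking site as a drawing of one strand suggests.

Labelled secondary oligos are the natural way to use your flanks, and the drawing would lead you to buy two. Yet the chromosome will hold strands bearing A and B alongside strands bearing their reverse complements. Filling half those sites lowers the ceiling from five dyes per strand to an average of three. At your density, that could make the arm appear to end before it does.

I would co-hybridize four secondaries. Remove from each flank sequence the 2 nt nearest the genomic segment, then order the resulting 33-mers and their reverse complements, all with your red dye on both ends. Keep them as a 10 µM premix. Put about 1 µL each of premix and probe into formamide, SSC and dextran sulfate, making 18–20 µL, denature together, and leave on the slide overnight at 37°C.

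Counting sites cannot tell you whether the secondaries will be used up by pairing with each other. In cucumber, four still outshine two, and making the probe single-stranded brings no clear improvement. Potato needs its own check, so image zero, two and four secondaries with fixed settings, and look for a stepwise rise along that arm.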